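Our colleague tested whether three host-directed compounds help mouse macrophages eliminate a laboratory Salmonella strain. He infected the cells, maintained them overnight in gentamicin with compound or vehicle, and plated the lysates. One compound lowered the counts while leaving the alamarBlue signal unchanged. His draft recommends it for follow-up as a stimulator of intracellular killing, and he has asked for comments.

A compound that sends live Salmonella out into gentamicin could give the same result, even with normal overall viability. Before recommending it, wash treated and vehicle wells twice, withdraw the antibiotic for roughly two hours, and plate both the complete supernatant (S) and the lysate (L). Compare S/(S+L) between conditions. If the compound raises it, the lower counts cannot simply be attributed to killing. For each condition, also plate macrophage-free supernatant over time, and use a briefer collection if bacteria multiply. Absorbance is too insensitive for that check.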